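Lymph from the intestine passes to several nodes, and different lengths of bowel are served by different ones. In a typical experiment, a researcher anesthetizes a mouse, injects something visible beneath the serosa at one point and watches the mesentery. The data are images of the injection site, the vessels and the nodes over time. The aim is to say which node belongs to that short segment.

The customary approach is to inject 2% Evans blue or Chicago blue and score the colored nodes, but these dyes spread along the bowel and lymphatic chain, overstating the segment's drainage.

Reason backward from the image. A stained node identifies its source only if the tracer remained near the injection. An unstained node is informative only if the tracer could travel in lymph. Blue dyes break the first condition. India ink and graphite satisfy it but break the second, leaving a spot with no visible outflow. Black Chinese calligraphy ink satisfies both and arrives in seconds.

That speed dictates the order of work. Expose the nodes, begin recording, inject 10 µl into a subserosal pocket, trace the darkening vessel and capture an image at one minute.

Since being black does not predict drainage, and the support is qualitative with a single brand per ink, validate your supply beforehand. AMI is known to work. An undiluted ileal injection should stay compact and blacken a vessel and node within a minute. If it fails despite a proper pocket, switch inks.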